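What else comes along when an antibody picks out a cell type? Beads meant to collect astrocytes from young mouse brain also collect myelin-lineage cells, probably because some carry the same antigen. Their transcripts are then credited to astrocytes. Any shared marker can pad a category in this way, and unequal padding mimics a difference between groups.

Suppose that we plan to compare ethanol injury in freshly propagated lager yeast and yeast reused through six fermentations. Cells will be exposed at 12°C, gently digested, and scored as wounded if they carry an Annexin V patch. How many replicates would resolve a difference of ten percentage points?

Annexin V, like the beads, may gather two populations. Untreated baker's yeast exposes its target, phosphatidylserine, at bud scars. If lager yeast does too, whichever culture holds more mothers will look more injured, however often the experiment is repeated.

Run a pilot with Calcofluor white as a second stain, checking whether untreated patches lie on ring-shaped scars. If so, exclude those patches, but retain any on chitin spots, since wounds also gather chitin. Dye uptake alone is a poor substitute, as wounds appear to reseal quickly unless calcium is chelated. Calculate replicate numbers from the variation between independent cultures in the fraction of cells with a patch outside scars.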